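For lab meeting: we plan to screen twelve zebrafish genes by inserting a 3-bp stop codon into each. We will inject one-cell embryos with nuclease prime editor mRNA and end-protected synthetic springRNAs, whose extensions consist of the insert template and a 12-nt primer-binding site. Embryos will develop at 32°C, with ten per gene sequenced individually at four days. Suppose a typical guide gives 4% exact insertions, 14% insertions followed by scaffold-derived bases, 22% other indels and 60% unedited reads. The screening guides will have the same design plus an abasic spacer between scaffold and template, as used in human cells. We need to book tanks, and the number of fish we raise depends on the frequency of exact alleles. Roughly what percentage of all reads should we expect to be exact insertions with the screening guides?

What is the tempting estimate? If the spacer stops reverse transcription at the end of the template, and every scaffold-containing insertion becomes exact, the yield is 4% + 14% = 18%. That requires both a clean stop and unchanged repair.

Might the stop fail in fish? Stalling at an abasic site depends on the polymerase and its template, so I see little reason for the host or 32°C to abolish it. Could the guides be degraded? Both designs are end-protected. An internal abasic site might affect stability or loading, but nothing stated suggests a large loss.

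Are the extra bases really read-through? They are scaffold-derived and follow the insert, just as read-through predicts. Those alleles have already undergone cutting, priming and copying of the whole insert, so they are good candidates for rescue.

Would the shorter product still be joined? These guides have no homology arm, so insertion relies on end joining, which can capture short overhangs. However, early zebrafish embryos lean heavily on polymerase theta-mediated joining, whereas cultured human cells generally make greater use of classical nonhomologous end joining. A longer, scaffold-derived tail can offer microhomologies and absorb trimming while leaving the insert intact. With only three added bases, any trimming removes part of the codon, and annealing at a microhomology will seldom give precisely the intended junction. Preventing read-through could therefore turn many of those events into other indels rather than exact insertions.

Do the existing reads settle that? The 4% shows that exact joining is possible, but not how often a correctly terminated overhang achieves it. The 14% counts products that were joined with their extra tail. Nor should the spacer rescue the 22% other indels or the 60% unedited reads.

What should go into the booking, then? I expect scaffold incorporation to fall sharply, with a much smaller gain in exact alleles. My estimate is roughly 6% of all reads, plausibly 3% to 12%. That is a judgment about repair, held with modest confidence. Book tanks on the existing 4%, and release space only if the four-day sequencing with the actual screening guides shows more.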